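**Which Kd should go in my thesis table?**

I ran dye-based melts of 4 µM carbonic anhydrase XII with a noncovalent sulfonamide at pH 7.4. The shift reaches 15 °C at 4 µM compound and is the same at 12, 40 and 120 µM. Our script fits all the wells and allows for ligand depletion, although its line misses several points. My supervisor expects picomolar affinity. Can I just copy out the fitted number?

**Best answer:** No, that number will understate affinity. Equilibrium models expect Tm to rise beyond saturation, but picomolar binders can stall at 1:1, perhaps through slow dissociation. Verify your active protein concentration, then force the model through the zero-ligand and 4 µM points, leaving higher doses unfitted.

This remedy has little validation, so repeat at pH 5, where binding weakens. Calculate Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))] for each run, using the sulfonamide (pKs) and zinc-bound water (pKz) pKa values. Agreement within about twofold supports your estimate.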